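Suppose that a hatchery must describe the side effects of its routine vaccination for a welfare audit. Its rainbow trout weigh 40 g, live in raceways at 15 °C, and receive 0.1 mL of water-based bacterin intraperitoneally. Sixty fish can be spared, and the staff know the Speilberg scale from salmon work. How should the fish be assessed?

Before borrowing a familiar scale, ask whether it counts one kind of harm only in the company of another. A measure with such a condition overlooks every case that fails to meet it. Hearing research shows a similar pattern, for unknown reasons: an implant user's brain can follow shallow fluctuations in stimulation without giving a detectable response to their onset, so relying on that response understates sensitivity.

Here the condition is adhesion. The Speilberg scale admits pigmentation only at grades 5–6, yet trout develop pigment without adhesions, commonly even after plain bacterin. The audit could therefore describe affected fish as unharmed.

The staff should grade pigmentation and adhesions separately, each from 0 (none) to 3 (extensive), inspecting the fat beneath the injection site. They should sample at three and ten weeks, alongside uninjected and buffer-injected controls. All these scores miss fluid and microscopic fibrin, so they should also record distension before opening, note fluid inside, and stain fixed injection site, kidney, spleen, liver and heart with martius scarlet blue, which turns fibrin red.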